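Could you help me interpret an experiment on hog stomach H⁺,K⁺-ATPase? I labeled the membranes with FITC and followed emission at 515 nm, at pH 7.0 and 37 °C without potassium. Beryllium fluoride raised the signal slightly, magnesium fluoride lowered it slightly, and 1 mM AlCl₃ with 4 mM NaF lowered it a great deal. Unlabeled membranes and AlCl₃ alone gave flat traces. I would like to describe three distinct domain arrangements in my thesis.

These traces arise from anything that alters the dye's emission. Shielding by the actuator domain can brighten it, and domain separation can dim it, each by somewhat under a tenth. Reagents can also quench it independently of conformation, and your aluminum mixture appears to do so strongly. That drop cannot establish a third arrangement. Your flat controls offer no reassurance, because FITC never met aluminum fluoride in either.

Rebuild the comparison around authentic E2P. Add 5 mM MgCl₂ and 5 mM phosphate to fresh labeled membranes, and expect a modest rise over a couple of minutes. Express this and your beryllium and magnesium traces as 100 × (plateau − baseline)/baseline, allowing for dilution and drift. Make sure magnesium fluoride ran for roughly ten minutes. Beryllium fluoride should resemble the reference, while magnesium fluoride should go the opposite way.

Characterize the aluminum state through radiolabeled antagonist binding or structural analysis. The cause of its quenching remains unproven, but you can look for the interference by adding the whole mixture to free dye and denatured labeled membranes at constant pH.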